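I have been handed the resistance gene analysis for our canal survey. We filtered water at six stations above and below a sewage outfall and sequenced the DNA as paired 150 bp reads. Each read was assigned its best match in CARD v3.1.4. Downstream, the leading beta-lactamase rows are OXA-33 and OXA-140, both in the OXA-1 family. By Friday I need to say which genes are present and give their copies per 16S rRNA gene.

Those two references are short for this family. In this release, OXA-33 (768 bp) and OXA-140 (705 bp) are identical over their lengths to OXA-4 (831 bp). I probably have one gene split between rows, which would inflate richness and understate its abundance. My candidate is OXA-4, however few top hits it received. Choosing the familiar OXA-1 would ignore where these entries lead.

I will align both against the whole family and merge them into the allele containing them, keeping every candidate if several do. Then I will repeat the search with ties retained to see what fraction of reads is ambiguous.

The name has to rest on assembly. For each station, I need a complete predicted gene that distinguishes OXA-4 from the runners-up, with mapped reads covering it evenly and agreeing at distinguishing positions. Counting each read once, I can then calculate (gene reads / 831) / (16S reads / 16S length).

Until then, my draft will say "an OXA-1 family gene, probably OXA-4, detected under the partial entries OXA-33 and OXA-140."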